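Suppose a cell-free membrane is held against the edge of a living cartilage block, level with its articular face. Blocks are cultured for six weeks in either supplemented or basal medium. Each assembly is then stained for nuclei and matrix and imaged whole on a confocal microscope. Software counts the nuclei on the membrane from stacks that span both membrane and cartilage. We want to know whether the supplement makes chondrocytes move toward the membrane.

A counted nucleus belongs to a cell that left the cartilage and reached the membrane, or to its descendant. As a rough model,

N = R × p × g,

where R is the number released, p is the fraction arriving, and g is their net multiplication. Attraction concerns p, yet the ratio between media is

N₁/N₀ = (R₁/R₀) × (p₁/p₀) × (g₁/g₀).

Reading this as attraction assumes equal release and growth. However, cultured cartilage gradually loses its surface, apparently liberating cells. A supplement that quartered R while doubling p would halve N despite being attractive.

We therefore need a proxy for R from the same specimen. Reslice each stack vertically and grade the entire articular surface blind, from 0 for smooth to 3 for completely lost, verifying the grades histologically. Among equally cultured blocks of similar grade, R should roughly cancel, leaving arrival and proliferation. Without shared grades, nothing cancels and attraction cannot be isolated. Give the unadjusted ratio too, since protection is itself a treatment effect.

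This cancellation is unvalidated, and evidence linking erosion to colonization differs among laboratories. Test it by plotting N against grade within each medium, using several donors.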